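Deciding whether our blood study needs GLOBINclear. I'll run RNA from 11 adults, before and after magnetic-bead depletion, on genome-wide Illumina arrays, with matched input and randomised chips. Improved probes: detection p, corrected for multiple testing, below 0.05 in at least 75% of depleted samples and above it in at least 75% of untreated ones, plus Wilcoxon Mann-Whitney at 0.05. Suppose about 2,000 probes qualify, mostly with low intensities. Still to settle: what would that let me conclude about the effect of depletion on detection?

I start with what depletion should do. Globin can make up over half of whole-blood mRNA, so removing it leaves more of a matched input for other transcripts and reduces nonspecific hybridisation. Abundant transcripts are detected either way, so gains should appear near the detection limit. Mostly low intensities are therefore what I would expect.

Could these probes just be wobbling across the threshold? With 11 donors, each must be detected in at least nine depleted samples and undetected in at least nine untreated ones. A probe with a 50% chance of detection in both conditions would manage that roughly once in a thousand tries, assuming independent calls. That gives tens of probes at most, far short of 2,000. The Wilcoxon test adds little independent evidence, but the consistency rule is already demanding.

Could a general brightness shift manufacture detection? Illumina detection p-values compare each probe with negative controls on the same array, so a uniform shift largely cancels, and randomisation guards against chip effects. Lower background that lets weak signals stand out is a real benefit.

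I also wonder about losses, since bead handling can lose or degrade RNA and the rule counts only gains. To cancel the benefit, a comparable number of probes would have to disappear consistently. With intact RNA and matched input, I expect far fewer, and applying the same rule in reverse would give the net figure from the same data.

So I would conclude that GLOBINclear improves detection on this platform, making about 2,000 probes, mostly for weakly expressed transcripts, consistently detectable where they usually were not. That counts probes rather than distinct genes, and it does not establish how precisely they are quantified. If low-abundance transcripts matter to the blood study, I would use depletion on all its samples.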